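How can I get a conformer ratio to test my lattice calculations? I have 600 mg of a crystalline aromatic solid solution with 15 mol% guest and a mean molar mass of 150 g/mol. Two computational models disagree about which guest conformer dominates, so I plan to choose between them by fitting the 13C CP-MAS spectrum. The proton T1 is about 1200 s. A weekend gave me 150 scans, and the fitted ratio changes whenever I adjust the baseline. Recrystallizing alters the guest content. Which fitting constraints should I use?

Constraints on such noisy peaks would largely dictate your answer. Shorten the proton T1 first, by dry ball-milling with anhydrous copper(II) chloride. This can bring it from over 1000 s to around 1 s while preserving the polymorph. Signal-to-noise at fixed time scales as 1/√T1, so you could gain about thirtyfold, whereas four weekends would only double it.

The copper need not be crystallized into the sample. Spin diffusion probably connects it to the bulk protons.

1. Record a powder diffraction pattern and keep some untreated solid.
2. Weigh out CuCl2 equal to sample mass × (134.45/M) × x/(1 − x), with mean molar mass M and mole fraction x = 0.016. For 200 mg of your powder, that is 2.9 mg.
3. Mill without solvent at 30 Hz for 30 minutes.
4. Repeat the diffraction. New reflections, an amorphous halo or shifts indicating altered guest content mean you should mill a fresh portion more gently.
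5. Measure saturation recovery with logarithmically spaced delays from 0.01 to 30 s, plus a few much longer ones to catch poorly doped material. If recovery is still slow, increase the milling or copper, then recheck structure and linewidths.
6. Recycle at 1.3 times the new T1. If T1 is 1 s, you can collect 36,000 scans in about 13 hours.
7. Fit the guest peaks and check the populations independently, for example by refining the disorder in an undoped single crystal.

That last check matters before you reject either model, because milling could change conformer populations without visibly changing the powder pattern.

These settings rest on one system in its stable polymorph. They may not be optimal, and the separate roles of copper and milling are unknown. Metastable forms, solvates, easily amorphized solids and compounds that react with copper may not survive.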